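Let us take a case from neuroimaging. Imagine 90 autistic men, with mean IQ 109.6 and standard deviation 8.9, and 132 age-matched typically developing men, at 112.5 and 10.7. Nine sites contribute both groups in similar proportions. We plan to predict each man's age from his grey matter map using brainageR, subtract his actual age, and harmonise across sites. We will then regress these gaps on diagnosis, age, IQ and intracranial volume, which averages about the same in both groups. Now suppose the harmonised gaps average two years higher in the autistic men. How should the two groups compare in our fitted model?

We should find that the autistic men's brains still look about two years older in the fitted model.

Adjustment moves a group difference by an amount we can work out. For each covariate, we multiply the difference between the groups by that covariate's slope in the model. The groups are matched on age and have about the same intracranial volume, so those terms contribute almost nothing. Sites supply both groups in similar proportions, so any remaining scanner offsets largely cancel.

That leaves IQ, and we might wonder whether adjusting for a variable on which the groups differ could distort the comparison. Here the difference is only 2.9 points. If we suppose, as a rough illustration, that the gap falls by 0.05 years per IQ point, adjustment removes about 0.15 years and leaves 1.85. To shift the estimate by the full two years, we would need about 0.7 years per point, or seven years of brain age for every ten IQ points, which is implausibly steep. The IQ distributions also overlap extensively, so we can separate diagnosis from IQ without extrapolating or losing appreciable precision. And the two-year difference was present before IQ entered the model, so adjustment cannot have created it.

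We therefore expect a diagnosis coefficient close to +2 years, comparing autistic with typically developing men of the same age, IQ and intracranial volume.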